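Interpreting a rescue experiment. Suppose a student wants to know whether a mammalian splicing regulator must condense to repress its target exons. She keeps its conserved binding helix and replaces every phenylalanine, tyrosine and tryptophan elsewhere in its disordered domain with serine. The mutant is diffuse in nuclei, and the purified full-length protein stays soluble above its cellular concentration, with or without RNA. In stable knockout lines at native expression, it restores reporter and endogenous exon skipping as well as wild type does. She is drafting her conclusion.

Most readers would conclude straight away that visible condensation is unnecessary for these splicing events. Here that reading is correct.

Wholesale aromatic substitution causes trouble when the mutant loses activity, because the residues removed may have done more than drive condensation. In TDP43, for example, an intact helix is no guarantee of normal splicing. Two tryptophans in its disordered flank support exon skipping, although the protein can condense without them. A phenylalanine-to-serine mutant leaves them in place, prevents condensation and keeps most activity. A failed broad mutant therefore calls for separating the aromatic types and finding the smallest substitution that suffices.

The student's mutant, however, rescues fully. There is no lost activity whose cause needs to be assigned, and narrower mutants are unnecessary for her question. She can finish the ordinary analysis.

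1. Plot condensation against nuclear concentration for both proteins, showing that the mutant stays diffuse at levels where wild type forms foci.
2. Present the purified-protein results with and without RNA, marking the physiological concentration. This supports the imaging with an independent measurement.
3. For a two-color reporter, divide the skipping-dependent signal by the constitutive signal in each cell and plot the ratio against protein abundance. This shows that extra expression is not hiding a defect.
4. Display the knockout and wild-type rescue beside the mutant, with disordered-domain and RNA-binding deletions if available, so that readers can see the assay's range.
5. Report each endogenous target separately, with the variation between replicates.
6. State that the regulator supports skipping of these exons in this cell line without detectable condensation.

The claim should retain its usual limits. These measurements do not exclude assemblies too small to see, modest changes in efficiency, or a role for condensation in another tissue or process. Within those limits, one active, noncondensing mutant is good evidence against a requirement.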